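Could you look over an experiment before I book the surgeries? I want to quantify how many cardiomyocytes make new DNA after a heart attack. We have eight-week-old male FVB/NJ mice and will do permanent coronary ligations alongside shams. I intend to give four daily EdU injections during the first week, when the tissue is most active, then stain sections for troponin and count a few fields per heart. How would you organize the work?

Your injections fall in the first week, when the activity is mostly inflammatory and interstitial. Cardiomyocyte DNA synthesis in this model tops out around days 12–15. Because EdU is available only briefly after dosing, your schedule would probably show no more than about a tenth of the peak.

1. Move the injections. Give 200 µg EdU intraperitoneally on days 12, 13, 14 and 15, then harvest on day 17. This change matters most.

2. Treat those dates as approximate, since the supporting data are sparse. To verify them, or if you change strain, sex, age, injury or treatment, pilot staggered four-day windows over three weeks with a fixed dose and harvest delay. Do not assume they suit neonates or reperfusion.

3. Cut five sections, 500 µm apart, beginning at the ligature.

4. Hybridize a Tnnt2 intronic RNAscope probe, ideally with 20 probe pairs, and then develop the EdU. Troponin antibodies stain cytoplasm, which makes adjacent interstitial nuclei easy to miscount.

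5. Calculate 100 × double-positive nuclei / all probe-positive nuclei for each zone. Anticipate about 0.5% at the border and 2% in surviving myocytes within the infarct.

6. Count well beyond a few fields. With k positives, relative error is about 1/√k, so 20% error needs roughly 5,500 border or 1,300 infarct nuclei. Each animal is one replicate.

7. Check the controls. Myocytes in shams and remote muscle should be nearly unlabeled, while labeled interstitial cells confirm delivery. If delivery worked but myocytes near the injury are negative, revisit the timing first.

8. Report the result as DNA synthesis, because EdU does not establish division. To look for mitosis, co-stain for phospho-histone H3 and require condensed chromosomes, as scattered foci may mean only late G2. Expect very few, if any.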